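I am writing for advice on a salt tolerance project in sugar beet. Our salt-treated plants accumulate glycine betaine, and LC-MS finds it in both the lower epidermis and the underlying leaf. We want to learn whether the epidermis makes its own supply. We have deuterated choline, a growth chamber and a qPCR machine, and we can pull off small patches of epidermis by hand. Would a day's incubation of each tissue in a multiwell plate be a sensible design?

Keep the leaf whole while it takes up choline, and remove the epidermis only when sampling. An isolated layer can appear inactive even if it normally makes the compound. Lupin peels, for example, lose nearly all their alkaloids after a few hours in medium. Death, metabolism or export could be responsible, so collecting the medium is no sure remedy. Beet may behave differently, which you can check by measuring unlabeled betaine in patches before and after incubation.

1. Cut comparable leaves from salt-treated plants and keep their petioles in aqueous labeled choline under normal chamber conditions. Give controls ordinary choline. Run a pilot to find a dose that gives detectable product without wilting.
2. Collect at least three leaves each at 0, 6, 10, 18 and 24 hours, adjusting this schedule to your pilot. Retain early points, since movement blurs the origin.
3. Pull off the lower epidermis at collection, and put it and the remainder straight into liquid nitrogen in separate tubes.
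4. Because the remainder includes upper epidermis, mount a portion on a slide with that side down, freeze it on dry ice and scrape off the mesophyll. Some veins will come with it.
5. Measure labeled choline, labeled betaine and unlabeled betaine by LC-MS. Correct for sample mass and an internal standard whose mass differs from all three.
6. Plot labeled betaine and 100 × labeled / (labeled + unlabeled) against time. A producing tissue should generally lead on both plots, although a large stored pool will depress its percentage.
7. Examine the labeled choline. If the leading tissue holds no more than its neighbors, better delivery is an unlikely explanation.
8. Measure choline monooxygenase expression in freshly separated tissues. Feeding alone cannot distinguish synthesis from quick import, so credit the epidermis with its own supply only if this independent evidence agrees.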